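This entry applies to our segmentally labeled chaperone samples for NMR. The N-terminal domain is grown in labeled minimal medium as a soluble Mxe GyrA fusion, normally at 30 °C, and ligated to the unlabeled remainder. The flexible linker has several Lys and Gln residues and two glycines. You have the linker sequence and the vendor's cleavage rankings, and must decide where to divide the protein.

Only fusion that is still intact at harvest can become thioester. Highly ranked Lys, Gln and Arg junctions may lose almost half to hydrolysis during growth, taking the isotope with them.

1. **End the domain at a linker Gly, and clone a backup junction.** Despite its low ranking, Gly typically keeps about nine tenths of the fusion whole.
2. **Express without label for about six hours at 25 °C.** Other groups report mixed outcomes, so verify the choice.
3. **Run a thiol-free gel.** Thiols would cause further cleavage. Loss is I/(I + F), where I and F are the free intein and fusion intensities, each divided by its mass. If loss is high, switch junctions or try 18 °C. Compare intact fusion per liter, because cooling reduces expression.
4. **Bind to chitin without thiols, then add 200 mM MESNA in strong HEPES buffer, pH 7.4.** Allow at least 12 hours at room temperature so that Gly has time to react.
5. **Confirm the 124 Da adduct, ligate near 1 mM and assay chaperone activity.** Failures are cheaper before labeling.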